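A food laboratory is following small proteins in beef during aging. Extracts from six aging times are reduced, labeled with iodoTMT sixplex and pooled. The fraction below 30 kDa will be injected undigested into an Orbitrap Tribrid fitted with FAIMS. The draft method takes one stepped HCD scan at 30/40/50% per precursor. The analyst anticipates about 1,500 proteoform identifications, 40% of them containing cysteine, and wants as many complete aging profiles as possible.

**Question 1. How many complete profiles is the draft likely to deliver?**

It may deliver only about 150. Use quantified count = identifications × cysteine-containing fraction × reporter completeness, where completeness is the share of cysteine-containing identifications with all six reporters. Whole proteins shed reporters poorly at energies that sequence them well, so allow about a quarter: 1,500 × 0.4 × 0.25 = 150. The ratios that do appear can be accurate, and so give no warning.

**Question 2. Which change helps most, and what does it cost?**

Fragment every precursor in two separate MS2 scans. Use CID at 25% normalized energy to identify it and HCD at 80% to release its reporters. Expect roughly 30% fewer identifications, with completeness rising to around 0.6. The forecast becomes 1,050 × 0.4 × 0.6, or about 250 profiles. That approaches double the yield, although many labeled proteoforms will still lack a full profile.

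**Question 3. How should the rest of the work be set up and checked?**

Begin with a 2 m/z isolation window, since wider windows admit more interference and much narrower ones sacrifice signal. Step the FAIMS compensation voltage to gain quantifications and reduce ratio compression, remembering that more negative values favor smaller proteoforms.

With FLASHDeconv, combine reporters from all scans, identified or not, whose deconvolved precursor masses agree within 10 ppm and 30 seconds. Retain only cysteine-containing proteoforms with six reporters. Reporters on a cysteine-free species suggest co-isolation. For more depth, fractionate the pool, allowing several times the instrument time to double the count.

The energies and planning values rest mainly on bacterial lysate and one instrument, so measure completeness in a beef pilot and redo the forecast. Check compression separately by mixing a proteome labeled at known ratios with a second one labeled equally in all channels.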